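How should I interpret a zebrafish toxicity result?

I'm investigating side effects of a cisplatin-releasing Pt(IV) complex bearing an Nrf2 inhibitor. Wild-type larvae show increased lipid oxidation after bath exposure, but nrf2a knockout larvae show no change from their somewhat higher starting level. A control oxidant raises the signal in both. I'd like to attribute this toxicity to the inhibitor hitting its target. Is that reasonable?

It is one of two live explanations. Nrf2 also governs thiol supply, and your complex discharges its payloads only after reduction. Mutant larvae could be spared because they leave it intact. They could be more oxidized at rest either way, and the control oxidant merely demonstrates room in the assay.

Evidence from cultured cells is inconsistent and may not transfer to fish, so check directly. Collect washed larvae of each genotype at several exposure times. Measure total platinum per larva for uptake, and use LC-MS on parallel pools to quantify intact complex and detached inhibitor. Less release at comparable uptake shows impaired activation. When both are comparable, the missing response supports an Nrf2-dependent toxicity.

Alongside this, compare vehicle, complex, cisplatin, inhibitor, and cisplatin with inhibitor at matched doses. Free cisplatin requires no reductant, so mutants that react to it while ignoring the complex may have a delivery problem.

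Don't use larval glutathione as a shortcut. Protein cysteines can reduce Pt(IV), so its level neither proves nor rules out slow activation.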